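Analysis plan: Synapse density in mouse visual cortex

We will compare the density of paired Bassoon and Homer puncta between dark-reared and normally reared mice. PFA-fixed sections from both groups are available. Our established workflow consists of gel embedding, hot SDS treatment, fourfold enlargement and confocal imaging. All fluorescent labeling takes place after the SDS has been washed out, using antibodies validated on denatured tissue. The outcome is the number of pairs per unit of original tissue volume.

Softening threatens measurements when dye is already bound to proteins that may wash out. For twofold work on such samples, lightly anchored sections in a high-acrylamide, low-acrylate gel can go directly into water, although results vary between labs and need a trial section.

Here, no dye is present during denaturation, and fourfold expansion calls for softened tissue. We will therefore use SDS as usual. After checking one section for damage and staining quality, we will count pairs, divide imaged volumes by the cube of the measured expansion factor, and compare densities by animal.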